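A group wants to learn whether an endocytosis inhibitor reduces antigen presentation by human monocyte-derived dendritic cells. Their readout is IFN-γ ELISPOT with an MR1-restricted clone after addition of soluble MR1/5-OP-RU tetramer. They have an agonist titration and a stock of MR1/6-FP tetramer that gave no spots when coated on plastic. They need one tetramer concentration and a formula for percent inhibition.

First titrate MR1/6-FP alongside the agonist with dendritic cells and T cells together, from well below 0.1 pM to the highest dose under consideration. The reason follows from what a well counts.

Let B be the count from both cell types without tetramer. At dose d, write the agonist count as A(d) = B + S(d) and the control count as C(d) = B + U(d). Attributing S to 5-OP-RU requires U to be near zero. Coated plastic cannot establish this, because it leaves out the cells that take up the reagent. With dendritic cells, U can rise at high doses. That behavior is known from one clone and remains unexplained, so locate its onset yourself.

Where U is positive, a drug could lower A by suppressing something other than 5-OP-RU presentation. Saturation can also conceal real inhibition. Therefore choose a dose where C matches B and A is still climbing, probably around 0.2–1 pM.

Then calculate percent inhibition = 100 × [1 − (A − B)drug/(A − B)vehicle], keeping matched 6-FP wells in both arms.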